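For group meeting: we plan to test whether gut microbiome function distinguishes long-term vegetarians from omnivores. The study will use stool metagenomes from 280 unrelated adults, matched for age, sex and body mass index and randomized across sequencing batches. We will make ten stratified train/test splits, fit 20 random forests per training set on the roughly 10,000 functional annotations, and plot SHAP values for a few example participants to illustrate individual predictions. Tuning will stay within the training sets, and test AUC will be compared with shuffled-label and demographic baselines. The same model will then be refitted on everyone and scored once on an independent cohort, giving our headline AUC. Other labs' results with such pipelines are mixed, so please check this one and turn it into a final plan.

With 10,000 annotations and 280 people, our obvious worry is fitting noise, so where could that inflate the result? Tuning stays inside the training sets, and participants are unrelated, so we have no evident route for information to leak into the test data. The ten splits overlap, which makes their spread a poor confidence interval, but our headline comes from a separate cohort scored once. Overfitting should show up there as weak performance.

Could we be classifying something other than diet? Matching covers age, sex and body mass index, the demographic baseline checks what remains of them, and randomization makes a sequencing batch explanation unlikely. Vegetarians may differ in other habits, and functional profiles may largely reflect which species are present. Those possibilities would matter for a causal claim, but we are only asking whether function distinguishes the groups.

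The SHAP values look more fragile. Many annotations are correlated, so equally accurate forests could credit quite different features. If we were naming the pathways that define vegetarians, that would be a real risk. We are only illustrating how a fitted model reached a few predictions, however, and the AUC does not depend on those plots.

That leaves the mixed results elsewhere, which do not point to any particular defect here. Our external AUC may well fall below the internal one because diets and sample handling vary between populations. We can't predict by how much, and measuring that is the purpose of the independent cohort.

We'll go ahead as written, running the ten splits against both baselines, plotting the illustrative SHAP examples, refitting on all 280 participants, and reporting the single external AUC as our headline, whatever it turns out to be.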